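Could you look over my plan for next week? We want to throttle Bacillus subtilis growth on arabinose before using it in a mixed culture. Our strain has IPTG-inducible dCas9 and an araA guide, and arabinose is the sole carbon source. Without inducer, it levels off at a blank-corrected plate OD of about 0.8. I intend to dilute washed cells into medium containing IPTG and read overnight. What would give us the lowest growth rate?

What catches my eye is that IPTG arrives before the cells have started growing on a sugar they cannot use without araA. Any that happen to repress it weakly may then outgrow the rest. Adding the same dose in early exponential phase can give a minimum rate close to half as high. The mechanism is uncertain and I cannot promise the gain in Bacillus, so test it directly.

Split washed, uninduced exponential cells into three groups of 180 µL wells. Give the first 20 µL of tenfold IPTG immediately and the second water. Read every 15 minutes, and dose the third when its log plot becomes a rising straight line. With your plateau, do this below a corrected OD of 0.1, since the existing AraA needs roughly three doublings to dilute. Don't expect an immediate response.

Extend the run to at least 24 hours, and take local slopes of ln(corrected OD) against time. Choose the schedule with the lowest post-induction slope, checking that an induced non-targeting strain still grows well at that density. Final OD alone could miss the difference.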